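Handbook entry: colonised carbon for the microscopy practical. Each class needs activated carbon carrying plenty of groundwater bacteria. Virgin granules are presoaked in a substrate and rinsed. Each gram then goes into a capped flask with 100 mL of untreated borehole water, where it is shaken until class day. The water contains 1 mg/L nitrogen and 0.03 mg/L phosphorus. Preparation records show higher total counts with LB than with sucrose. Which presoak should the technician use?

Most people would reach for LB, and here they would be right. Flask results mislead when the carbon is destined for flowing water or added minerals, because adsorbed sucrose then has enough nitrogen and phosphorus to outperform LB. These granules spend their whole incubation in one unsupplemented filling.

1. Confirm the mineral budget by multiplying concentration by volume per gram. It comes to 0.1 mg nitrogen and 0.003 mg phosphorus, far below the roughly 1.2 mg and 0.26 mg needed to use 10 mg of sugar carbon. Waiting longer adds nothing.

2. Soak the granules in sterile diluted LB, aiming for about 10 mg adsorbed organic carbon per dry gram. LB supplies the elements that the water lacks.

3. Rinse briefly to remove loose medium, then add the borehole water, which provides the bacteria.

4. Include a flask of unloaded granules to show what the presoak contributes.

5. Sonicate and count samples identically before class, because recovery is incomplete and total flask counts also include unattached cells.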